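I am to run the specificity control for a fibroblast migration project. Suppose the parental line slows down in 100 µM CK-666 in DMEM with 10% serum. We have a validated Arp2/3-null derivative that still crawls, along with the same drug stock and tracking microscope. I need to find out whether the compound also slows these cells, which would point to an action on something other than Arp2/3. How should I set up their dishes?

Above all, I must copy the parental conditions: same serum, dose and timing, with a DMSO dish for each line. Serum would concern me if I were interpreting an unchanged phenotype in normal mammalian cells, where plenty of branched actin can outlast CK-666 in 2–10% serum. But null cells have no functional Arp2/3 to escape inhibition. I am asking what else the drug does in the medium where the parental effect appears, and starving them would spoil that comparison. I will track both lines in 10% serum with 100 µM drug or DMSO.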